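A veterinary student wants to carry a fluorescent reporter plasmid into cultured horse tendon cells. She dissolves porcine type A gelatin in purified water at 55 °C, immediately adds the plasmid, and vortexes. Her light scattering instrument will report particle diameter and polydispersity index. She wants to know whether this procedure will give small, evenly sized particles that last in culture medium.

**What should she change first?**

She should bring both solutions to 37 °C before combining them. Only dissolving the gelatin calls for 55 °C at this stage.

**Why not mix straight away?**

Hot, flexible chains might seem better at wrapping DNA, but she should expect particles over twice as large and much less uniform. Gelatins differ, so she should compare mixing temperatures with hers.

**When does heating help again?**

Once particles exist, four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C stabilize them without chemical crosslinking.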